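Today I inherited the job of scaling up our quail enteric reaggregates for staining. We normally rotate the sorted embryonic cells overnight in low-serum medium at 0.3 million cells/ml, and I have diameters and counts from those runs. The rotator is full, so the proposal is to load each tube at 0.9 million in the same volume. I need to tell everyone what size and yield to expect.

Ordinarily I would keep the diameter and triple the count, since these aggregates limit their own growth. But size only holds steady up to roughly 0.5 million cells/ml, and tends to fall beyond that. With little division, the same cells shared among smaller aggregates must make more of them. Assuming equal incorporation and packing, I will multiply our yield by 3 × mean(old diameter³)/mean(new diameter³). A hypothetical 20% shrinkage gives about sixfold. The size of the fall is poorly established, so I will measure both densities side by side before promising numbers.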